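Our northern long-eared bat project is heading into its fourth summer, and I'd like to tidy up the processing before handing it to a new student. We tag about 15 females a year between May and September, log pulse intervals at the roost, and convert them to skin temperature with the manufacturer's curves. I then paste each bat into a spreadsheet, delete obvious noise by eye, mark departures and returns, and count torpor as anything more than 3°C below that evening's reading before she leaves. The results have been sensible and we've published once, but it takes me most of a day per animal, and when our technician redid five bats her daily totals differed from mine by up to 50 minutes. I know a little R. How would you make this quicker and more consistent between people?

I'd move it all into one R script that reads untouched raw files and a table of tag coefficients and deployment dates. Your method is reasonable, and the disagreement probably comes from the judgement calls, so turn those into rules.

- Flag noise automatically, starting with values outside 0 to 42°C or more than 3°C from a five-point rolling median. Interpolate only gaps under about 15 minutes.
- Define departure as signal loss lasting at least 10 minutes after sunset, and return as three consecutive valid readings. The suncalc package supplies sunset times.
- Keep your 3°C threshold for continuity, but take the reference as the median over the 20 minutes before departure. Use that bat's median across evenings when she stays in.
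- Flag references below about 32°C. In cool weather, skin can still read cold at departure, which lowers the threshold and hides torpor. If that's common, try each bat's 80th percentile of all valid readings minus 3°C. It's a rule of thumb, so check that the percentile falls among truly warm readings.
- Require about 30 minutes below threshold for a bout, using rle() to find the runs, and flag days with under 90% coverage of roosting time.

Have the script plot every bat-day with the threshold and bouts marked. Record manual corrections, with reasons, in a separate file that it reads, so anyone gets identical totals.

Tune the settings on the five bats you both scored, looking closely at the days you disagreed, then freeze them and rerun all three summers. Expect a few days of setup, then minutes per animal. Those five bats also make a good training exercise for the student.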